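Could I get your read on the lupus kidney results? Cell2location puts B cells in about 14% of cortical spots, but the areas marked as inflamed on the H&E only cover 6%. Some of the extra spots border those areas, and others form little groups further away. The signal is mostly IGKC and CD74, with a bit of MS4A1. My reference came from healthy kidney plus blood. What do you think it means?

My best guess is that you have real B lineage infiltration beyond the outlines, probably including plasma cells, but that 14% overstates the B cells. IGKC is extremely abundant in plasma cells, and CD74 is also expressed by macrophages and inflamed tubules, so MS4A1 is your only fairly specific evidence. The percentages needn't match anyway, since H&E outlines skip scattered cells and may omit whole dense infiltrates.

I'd consider these explanations, in this order:

1. Plasma cells are being labelled as B cells. Healthy kidney and blood contain few, so the model uses the nearest available signature. Look for MZB1, JCHAIN and XBP1, and add plasma cells to the reference if they're present.
2. Other inflamed cells are supplying the CD74. Check C1QA and LYZ for macrophages, and HAVCR1, VCAM1 and interferon response genes for injured tubules. The fix is a reference containing those states, such as the AMP lupus nephritis immune cells plus KPMP injured epithelium.
3. There are B cell aggregates that weren't outlined. This is most plausible for the distant groups, particularly if MS4A1, CD79A and CD79B occur together with T cell markers nearby. Check the H&E beneath them. If confirmed, those would be worth annotating and keeping.
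4. IGKC is spreading from rich neighbouring spots. Suspect this at the borders if it fades with distance, lacks other B lineage markers and appears off the tissue. SpotClean can reduce it.

The quickest check is to pool counts separately for outlined, bordering, distant and uninvolved cortical spots, and compare those markers per patient, since individual spots are too sparse. Then rerun with the broader reference and without immunoglobulin genes. Cell2location never returns exact zeros, so use its q05 abundances and see whether the groups survive cutoffs of, say, 0.5 and 1 cell per spot.

Have a renal pathologist grade crops of the surviving groups blind, shuffled with outlined and random unmarked cortical spots. Grades above the random spots and resembling the outlined ones point to missed inflammation. If you can spare adjacent sections, stain for CD20 and MUM1, which is easier to read here than CD138 because tubules express that too.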